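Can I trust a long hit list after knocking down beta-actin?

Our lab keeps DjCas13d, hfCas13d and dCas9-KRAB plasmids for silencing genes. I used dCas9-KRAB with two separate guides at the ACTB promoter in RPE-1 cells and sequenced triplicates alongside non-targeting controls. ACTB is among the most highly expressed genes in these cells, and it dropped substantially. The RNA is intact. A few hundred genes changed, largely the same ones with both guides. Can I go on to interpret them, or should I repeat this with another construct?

You can go on. There is a known concern with targets as abundant as ACTB, but it applies to knockdown with Cas13d. Those enzymes cut bystander RNAs after binding their target, and DjCas13d can change hundreds of genes even though rRNA appears undamaged. Had you used that system, I would recommend hfCas13d, which usually depletes similarly with much less disturbance. I would also suggest checking for loss of an untargeted reporter, since not every lab sees the same difference between them.

You used dCas9-KRAB, which represses transcription at the promoter and has no RNA-cutting activity for the actin message to trigger. The abundance of ACTB therefore gives you no reason to repeat anything.

Analyse the data normally. Compare each guide with the non-targeting samples, control the false discovery rate, and prioritise genes that move in the same direction with both guides. Check whether genes next to the ACTB promoter were also repressed, then validate the hits central to your conclusions. A broad response to losing a major cytoskeletal protein is plausible.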